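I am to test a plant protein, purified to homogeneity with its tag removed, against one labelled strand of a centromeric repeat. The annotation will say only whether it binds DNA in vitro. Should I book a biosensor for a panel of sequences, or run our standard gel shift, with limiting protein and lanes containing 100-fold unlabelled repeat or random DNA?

The obvious worry is binding by the tag, but that is gone. What catches my eye is a scarce partner shared with an abundant rival, which can make a good interaction look feeble. Similarly, a second drug can slow another's export through the transporter OCT1, possibly by occupying its inner face.

Random DNA may well take enough protein to erase my band, even if the repeat is much preferred. But that misleads only someone judging selectivity, who would need direct affinities for both strands, the duplex and scrambled controls. My claim is just DNA binding, and a shift without competitor establishes it whatever the competition lanes do. I'll run the standard gel and, if the probe shifts, write "binds DNA in vitro".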